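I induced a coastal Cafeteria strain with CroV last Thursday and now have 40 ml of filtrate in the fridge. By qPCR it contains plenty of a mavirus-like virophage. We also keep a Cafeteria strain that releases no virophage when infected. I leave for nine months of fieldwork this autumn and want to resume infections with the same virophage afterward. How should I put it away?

A qPCR count measures genomes, which can outlast infectivity, and free mavirus-like particles reportedly stop being infectious once frozen. The evidence is thin, so you could compare thawed and refrigerated aliquots, but plan on storing the virophage inside cells. Your coastal strain is a poor backup because each induction may release a different mixture.

Within two weeks of harvest, remove CroV with two 0.22 µm filtrations. Add several doses to your nonproducing strain, without CroV, and allow a week for integration, passing 1 ml into 20 ml every second day.

Run polymerase B qPCR on washed cells and pick a culture with 0.1–0.3 copies per host genome. Seed several plates at 0.3 cells per well, screen a week later, and cryopreserve positive clones and the unmodified strain. Have someone renew your refrigerated CroV every few months.

To recover, infect a thawed, expanded clone with CroV at a multiplicity of infection (MOI) of 0.01–0.1. Filter the lysate twice, then amplify once in unmodified cells with virophage at MOI 0.01 or less and CroV at 0.1. Rehearse this before leaving.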